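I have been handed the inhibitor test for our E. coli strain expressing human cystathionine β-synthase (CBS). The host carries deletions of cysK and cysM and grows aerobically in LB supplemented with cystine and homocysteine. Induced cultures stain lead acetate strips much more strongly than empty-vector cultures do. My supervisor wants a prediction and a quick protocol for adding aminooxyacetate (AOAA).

Could AOAA push the signal upward here? That can happen when a bacterium's apparent CBS is really a cysteine synthase, because inhibiting it spares sulfide made by other enzymes. But this host lacks both CysK and CysM, so that sink is already gone, and the plasmid encodes a true CBS.

I will therefore predict lighter strips. I'll titrate AOAA from 50 μM alongside untreated and empty-vector cultures, expose the strips for about 20 hours, and normalize to cell density. I can read a loss of the plasmid-dependent staining as CBS inhibition in the usual way.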